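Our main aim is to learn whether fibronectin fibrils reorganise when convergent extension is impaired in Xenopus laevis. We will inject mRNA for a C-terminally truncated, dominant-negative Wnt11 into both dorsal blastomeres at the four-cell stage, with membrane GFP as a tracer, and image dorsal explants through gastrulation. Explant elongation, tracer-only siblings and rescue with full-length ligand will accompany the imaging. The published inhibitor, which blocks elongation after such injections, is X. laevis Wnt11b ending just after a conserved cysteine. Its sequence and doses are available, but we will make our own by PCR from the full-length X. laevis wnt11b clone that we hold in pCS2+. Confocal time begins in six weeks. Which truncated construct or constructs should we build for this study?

The study needs a dependable way to impair convergent extension so that fibronectin can be examined. The published inhibitor is a truncated X. laevis Wnt11b, its sequence is available, and our template is X. laevis wnt11b. The question is whether our version would depart from it in any way that affects activity.

There is no change of species or paralogue, so the endpoint can be copied directly without inferring it from an alignment. That matters because moving the cut in a cysteine-rich secreted protein could alter folding and secretion. A minor allelic difference in our clone is unlikely to matter and would show up on sequencing. Keeping the native signal peptide preserves entry into the secretory pathway, and pCS2+ is well suited to making injectable mRNA. A tag or vector-encoded tail would be a real departure, but a stop codon in the reverse primer avoids that, and membrane GFP already marks the injected cells.

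A series of truncations would be useful if the boundary were unknown or if we were mapping the inhibitory region. Neither applies, and each extra construct would consume embryos and titration time without saying more about fibrils.

Injected explants also experience needle damage and tracer expression, but the tracer-only siblings share those. The inhibitor may affect related Wnts, which limits claims about Wnt11b alone but hardly undermines a study of impaired extension. Rescue with full-length ligand addresses nonspecific toxicity, and the elongation assay will show whether our mRNA is active.

I would build one construct, an untagged copy of the published Wnt11b truncation in pCS2+, ending at exactly the same residue and followed immediately by a stop codon. I would sequence the whole insert and run the planned elongation assay at the published doses before confocal time begins. Six weeks is ample for that, and I am quite confident this single construct will serve.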